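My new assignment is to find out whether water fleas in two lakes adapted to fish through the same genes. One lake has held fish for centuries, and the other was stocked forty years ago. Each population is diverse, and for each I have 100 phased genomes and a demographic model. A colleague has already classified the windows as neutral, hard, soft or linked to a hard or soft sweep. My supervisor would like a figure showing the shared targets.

A quick overlap of the two lists could say that the lakes used different genes when they used the same ones. An allele fixed in the older population may be only halfway there in the younger. Trained solely on fixation, my colleague's classifier would probably call that halfway hard sweep linked, however well centered, because its mixture of one dominant haplotype and many others resembles a sweep's outskirts. Merging hard and soft calls will not save the comparison, as such sweeps seldom come out soft.

So my priority is a classifier with somewhere to put them. For each lake separately, I need the five existing classes plus partial hard, partial soft and two matching linked classes, with roughly 2,000 replicates of each under that lake's demography.

I will lay out 11 subwindows per replicate and put the favored mutation centrally, moving it to a random flanking subwindow for linked replicates. Partial sweeps will halt anywhere from 0.20 to 0.99 with uniform probability. Soft sweeps will set out from frequencies up to 0.20. Then I will mask the sites missing from the real data and flip ancestral states at our estimated error rate.

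For inputs, I want diversity, frequency-spectrum and linkage measures together with iHS and SAFE summaries. Each becomes a row, normalized across subwindows and placed beside its relatives, for training a convolutional network.

The evidence from different labs is uneven, so I must confirm the benefit here. I will build confusion matrices from fresh simulations, keeping all types and positions apart, for both the five-class and nine-class networks. I hope to see most partial hard sweeps found and the familiar classes about as accurate as before.

In the figure, a locus completed in one lake and partial in the other will count as a shared candidate, allowing one window of positional slack. I will screen these for introgression and balancing selection. The caption must say that partial soft sweeps are often missed, so sharing may still be underestimated.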